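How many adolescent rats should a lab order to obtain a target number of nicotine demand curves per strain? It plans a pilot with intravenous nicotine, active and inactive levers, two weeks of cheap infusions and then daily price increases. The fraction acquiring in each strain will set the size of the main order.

Keep pilot rats with substantial intake but no lever preference through escalation, choosing the intake cutoff and scoring window first. Some such adolescents discriminate as the price rises, so stopping them forfeits usable curves.

Of n rats, let a pass early and b more reach 2:1 active-to-inactive presses later. Obtaining K curves then takes roughly Kn/(a + b) rats before other losses, versus Kn/a with early acquirers alone.

The larger yield reflects further testing and isn't necessarily truer. Report both yields with everyone's intake, then order using a + b and retain the same rule.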